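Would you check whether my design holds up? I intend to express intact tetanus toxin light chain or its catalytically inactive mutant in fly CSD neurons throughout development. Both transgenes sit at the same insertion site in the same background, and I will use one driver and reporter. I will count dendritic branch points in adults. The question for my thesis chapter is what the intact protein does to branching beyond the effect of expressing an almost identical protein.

Your design is sound. The inactive line needs a companion control when it is standing in for a normal fly and the conclusion rests on a subtle change, an absence of change or an exact departure from normal. There is a weak, unexplained indication that inactive toxin can slightly alter this neuron's branching, and any shift shared with the active line would be invisible in a direct comparison. Reporter-only flies would be needed to expose it.

Your question, though, is what intact toxin adds beyond a nearly identical protein. Anything the two lines share is exactly what you want to subtract, so the mutant is the right baseline whether or not its arbors match those of an ordinary fly.

Raise the two genotypes under the same conditions, code the samples, and count dendritic branch points in individually labeled neurons. Report the intact mean minus the mutant mean with its confidence interval, and describe it as an effect relative to the mutant protein. Go ahead with your two crosses.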